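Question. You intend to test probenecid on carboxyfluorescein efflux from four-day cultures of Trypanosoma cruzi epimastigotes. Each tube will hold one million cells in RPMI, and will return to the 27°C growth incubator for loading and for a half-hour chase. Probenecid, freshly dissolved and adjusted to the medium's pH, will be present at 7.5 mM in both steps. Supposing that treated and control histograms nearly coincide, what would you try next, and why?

Model answer. A deteriorated stock would be most people's first suspect, but this one is made fresh. The untested assumption is that conditions suitable for multiplication are also suitable for measuring one activity. In any timed comparison of a working system with a blocked one, contrast depends on how far the working system gets. When it barely moves, stopping it changes little.

The working system here is the untreated parasite, which has half an hour to become dimmer than its treated counterpart. Overlapping histograms at 27°C could therefore be a false negative, and accepting them would mean dismissing a probenecid-sensitive route that is really there.

The next thing to change is the temperature. At least in the strain for which this is known, 7.5 mM probenecid moves only a few cells in a hundred into the dye-retaining gate at 27°C, but around four in ten at 37°C. Untreated cells probably pump faster when warm, though differences in loading have not been excluded.

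I would split one culture between 37°C and 27°C, keeping probenecid at 7.5 mM because 5 mM or less is insufficient. After 30 minutes with 5 µM carboxyfluorescein diacetate, I would put an aliquot on ice to compare loading, then chase the rest for 30 minutes in prewarmed, dye-free medium containing the same inhibitor. I would include 200 µM MK-571 as a positive control, verify survival at 37°C, and score each arm against the 95th percentile of its own untreated cells.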